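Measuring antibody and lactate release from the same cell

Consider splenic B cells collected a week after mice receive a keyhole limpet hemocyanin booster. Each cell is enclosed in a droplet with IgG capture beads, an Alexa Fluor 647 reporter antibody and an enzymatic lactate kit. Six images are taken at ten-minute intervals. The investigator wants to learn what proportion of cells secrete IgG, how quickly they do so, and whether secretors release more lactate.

A sealed droplet does not necessarily conserve its fluorescence. With the kit present, occupied droplets divide into those with steady A647 traces and a variable, often large, group whose signal falls. Oxidation appears responsible, although the mechanism is unproven. Cell-free standards miss the effect, and bead-to-droplet ratios can mask it.

The essential control is therefore the same live cell preparation, including the most activated condition, run with and without kit. Neighboring empty droplets control for photobleaching. Measure whole-droplet intensity, I, and calculate:

Loss (%) = 100 × (first I − lowest subsequent I) / first I.

Flag values more than three standard deviations above the median of occupied, kit-free droplets. Only then calculate secretion, reporting the flagged fraction in each condition as having unmeasurable IgG.

The unflagged cells are biased toward lower lactate release and, less certainly, higher IgG secretion. Compare their secretor frequency and rates with the kit-free run, which should supply the population IgG figures whenever fading is frequent. Any relationship found between lactate and IgG applies only to the measurable subset.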